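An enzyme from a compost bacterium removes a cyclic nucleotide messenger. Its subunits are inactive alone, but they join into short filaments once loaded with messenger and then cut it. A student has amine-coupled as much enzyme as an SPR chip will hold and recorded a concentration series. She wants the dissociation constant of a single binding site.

At messenger concentration C, bound signal R decays through both dissociation and cleavage. If a fraction f sits in active filaments and products leave quickly,

dR/dt = kon × C × (Rmax − R) − (koff + f × kcat) × R.

A 1:1 fit therefore returns roughly (koff + f × kcat)/kon. Crowding raises f, so with small koff, binding can look many times weaker.

To send f towards zero, she should couple progressively less enzyme until KD stops falling. She should report that plateau, checking that a non-cleavable analogue gives a similar value at every density.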